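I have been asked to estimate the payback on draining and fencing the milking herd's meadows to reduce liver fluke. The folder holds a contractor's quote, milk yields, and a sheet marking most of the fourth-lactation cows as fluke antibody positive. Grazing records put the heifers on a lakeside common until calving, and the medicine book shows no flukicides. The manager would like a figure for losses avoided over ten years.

Most people would count those positives as infections that drainage would prevent. But untreated infections from the common could keep many cows positive for years, and then draining the meadows might save nothing. I first need numerical antibody levels by age, plus coproantigen and egg counts. Declining, moderate levels with scarce eggs would favour carryover; persistently high levels with strong antigen and several shedders would favour adult reinfection. Those patterns are only suggestive, so I will make any payback conditional on negative cows seroconverting while exposed solely to the meadows.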